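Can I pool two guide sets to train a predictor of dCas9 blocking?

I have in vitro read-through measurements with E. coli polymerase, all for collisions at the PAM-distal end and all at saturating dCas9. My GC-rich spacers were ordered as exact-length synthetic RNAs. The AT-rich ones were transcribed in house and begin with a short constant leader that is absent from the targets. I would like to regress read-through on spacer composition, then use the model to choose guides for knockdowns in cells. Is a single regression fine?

No, because your leader is confounded with composition. It forms an unpaired 5′ tail, which lets more polymerase through in this orientation. Polymerase closes the DNA bubble and pushes the guide off from that end, and a dangling tail probably helps the separation start. Your regression could attribute that weakness to AT-rich spacers. Saturation does not help, because the failure happens after binding.

A leader covariate cannot reliably separate the effects while the sets differ in both respects. Ideally, remeasure the AT-rich spacers as exact-length RNAs and train only on leader-free guides. At minimum, make several spacers from each set both ways and assay them together with chase time and GreB fixed. Estimate the leader effect from those pairs. Do not borrow a fixed correction, since the evidence is narrow and the dependence on tail length and structure is unknown.

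If you later include other extensions, encode their pairing. Short inverted repeats that bridge to the displaced DNA strand strengthen the block, so length alone would mix opposite effects. Finally, validate your picks in cells, where the tail effect is not established.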